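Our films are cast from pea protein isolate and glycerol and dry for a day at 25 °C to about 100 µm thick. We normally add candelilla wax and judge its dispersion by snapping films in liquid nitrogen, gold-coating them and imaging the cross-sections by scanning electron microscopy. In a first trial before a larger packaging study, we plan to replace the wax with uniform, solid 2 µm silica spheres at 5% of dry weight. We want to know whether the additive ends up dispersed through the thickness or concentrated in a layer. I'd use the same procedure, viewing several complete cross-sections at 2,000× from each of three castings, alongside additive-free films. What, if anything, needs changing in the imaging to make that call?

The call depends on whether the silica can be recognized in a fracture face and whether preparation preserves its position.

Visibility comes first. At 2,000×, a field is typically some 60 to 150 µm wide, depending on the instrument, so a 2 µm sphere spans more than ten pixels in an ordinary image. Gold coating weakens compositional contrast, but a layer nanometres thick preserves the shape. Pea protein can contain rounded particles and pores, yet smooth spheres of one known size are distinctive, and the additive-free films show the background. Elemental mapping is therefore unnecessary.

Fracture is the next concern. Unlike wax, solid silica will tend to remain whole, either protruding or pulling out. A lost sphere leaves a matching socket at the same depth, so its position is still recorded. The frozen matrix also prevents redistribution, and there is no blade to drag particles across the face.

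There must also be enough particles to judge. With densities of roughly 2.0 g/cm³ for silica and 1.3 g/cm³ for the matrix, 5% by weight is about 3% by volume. A plane intersects every sphere whose centre lies within 1 µm on either side of it. A section 60 µm wide and 100 µm deep therefore samples 12,000 µm³, of which about 3%, or 360 µm³, is silica. At 4.2 µm³ per sphere, that is close to 90 spheres, seen as particles or sockets. Several sections will give hundreds per casting, ample for comparing the top, middle and bottom.

The last question is whether a concentrated layer could form and yet go unseen. Silica is denser than the casting mixture and has hours in which to sink, so accumulation at the underside is plausible. However, solid spheres cannot merge at 25 °C into a smooth phase that might pass for protein. A layer would remain a crowded band of recognizable 2 µm particles, with correspondingly few elsewhere. Complete cross-sections reach both faces and must pass through any such band, while three castings will show whether it recurs.

Dispersed and layered films will therefore look clearly different under the existing procedure, and the trial can proceed with no change to the imaging.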